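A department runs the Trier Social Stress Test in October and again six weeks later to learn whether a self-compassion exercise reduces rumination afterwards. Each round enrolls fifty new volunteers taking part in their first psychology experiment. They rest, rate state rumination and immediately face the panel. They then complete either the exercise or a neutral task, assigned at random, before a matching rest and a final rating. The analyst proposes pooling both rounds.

Question 1. Under what circumstances would a later round be a doubtful test of the exercise?

It would be doubtful if the same people were facing the stressor again. Reliable rumination increases over an early resting baseline can then become rare, although heart rate and distress still rise. Scores can also drop during preliminary tasks, so one would check both the early and the immediate pre-stress rating at every visit before declaring failure.

Question 2. Does that concern apply to this department?

It does not, because each round recruits newcomers. The six weeks separate two sets of first exposures, and there is no reason to expect repetition to weaken the later response. The resting rating also comes directly before the panel, so an additional baseline would duplicate it.

Question 3. How should the analysis proceed?

The analyst should pool the rounds as proposed and model the final rating using assigned task, baseline rating and round. The task coefficient, reported with its confidence interval, estimates the exercise's effect using all the volunteers.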